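Can a working assay overlook a working molecule? Guide RNAs intended for paired, single-strand DNA nicking are often screened individually for double-strand cutting. Some fail yet perform well in pairs, possibly because nicking needs one fewer cutting domain. A stand-in test can impose demands that the final application never makes.

**Worked case**

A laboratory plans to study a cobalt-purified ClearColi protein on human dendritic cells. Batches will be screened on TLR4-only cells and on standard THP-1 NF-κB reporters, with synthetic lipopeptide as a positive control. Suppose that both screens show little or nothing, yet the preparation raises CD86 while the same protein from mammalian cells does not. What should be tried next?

Both screens stand in for the real responder, and each can miss activity that fails its own conditions. The reporters correspond to the cutting screen, and dendritic cells to the nicking pair. One reporter requires action through TLR4. The other detects synthetic lipopeptide readily but can respond weakly to ClearColi contaminants, probably because it has too little CD14. The laboratory might wrongly dismiss contamination and pursue differences in glycosylation.

Here the missed activity must also be removed. Polymyxin B resin strongly reduces it, even in TLR4-negative batches. Begin with 200 µl per milligram of protein, mixing for eight hours at room temperature. Compare treated and untreated material at equal concentrations on THP-1 reporters with added TLR4, MD2 and CD14. If the working dose still exceeds the buffer signal, repeat with fresh resin or continue with the mammalian protein.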